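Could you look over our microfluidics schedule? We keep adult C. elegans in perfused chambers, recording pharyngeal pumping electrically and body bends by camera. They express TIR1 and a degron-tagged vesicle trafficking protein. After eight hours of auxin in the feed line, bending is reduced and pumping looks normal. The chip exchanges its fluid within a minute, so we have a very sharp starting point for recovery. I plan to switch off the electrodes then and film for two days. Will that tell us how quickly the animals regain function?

First find out when each readout begins to fail with auxin flowing continuously. Record pumping and bending from about 1 to 24 hours, staggering the chambers so that the adults are the same age at testing. Behaviours can trail protein loss by many hours, each by its own amount, and you cannot predict the order from how strenuous they look.

Then set your eight hours against those onsets. If pumping takes longer than that to decline, it should look normal when the valve switches, even if it needs your protein.

Next, measure the protein after every pulse length you might use, by fluorescence or in worms from spare chambers. Your chip clears in a minute, but the animals must clear their own auxin and rebuild the protein, which can take days. Longer pulses may recover less well, so test reversibility with the shortest one that reduces bending.

Add up all the time spent at low protein, on both sides of the switch. If the total exceeds the pumping delay, be ready for pumping to worsen in clean medium, even while bending improves. The camera alone would report that as a successful recovery.

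Keep the electrodes on, therefore. Score both outputs at the switch and after 24 and 48 hours, against untreated worms of equal age and time on the chip. Label each separately as unaffected, recovering, persistently impaired or delayed in onset.

Also load untreated tagged worms with and without TIR1. A difference suggests background degradation and may identify an output that is sensitive to a long, partial shortage.

If pumping stays poor while protein is only partly restored, it may simply need more protein. Neuron-specific TIR1 can test where the requirement lies. The evidence for this pattern is limited to one target and degron system, so let your own traces set the schedule.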